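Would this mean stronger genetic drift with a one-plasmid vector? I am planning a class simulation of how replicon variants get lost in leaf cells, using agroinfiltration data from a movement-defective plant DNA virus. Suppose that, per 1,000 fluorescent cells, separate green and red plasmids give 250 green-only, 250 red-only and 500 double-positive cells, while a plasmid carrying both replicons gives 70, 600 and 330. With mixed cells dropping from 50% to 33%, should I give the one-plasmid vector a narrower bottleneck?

A quick conversion would give you about 2.2 founders against 1.4, and your simulation would contain a difference in bottleneck size that these counts do not support. That conversion assumes equal colour shares. Unequal shares also make mixed cells rarer, so the double-positive fraction alone gives just a lower bound.

Linked replicons can contribute very unequally even when they are nearly balanced on separate plasmids. The cause is unknown, but you do not need it to do the calculation.

1. Keep green-only (G), red-only (R) and double-positive (B) counts for each repeat, with thresholds set on single-colour controls. Use non-replicating reporters to confirm that separate plasmids reach the same cells.

2. Calculate λg = ln(1 + B/R) and λr = ln(1 + B/G). Your separate plasmids give 1.10 for each colour. Your linked plasmid gives 0.44 for green and 1.74 for red.

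3. Add them to get λ, and take p = λg/λ as the green share. Both designs give λ near 2.2, while p falls from 0.5 to 0.2. Comparing all green-positive with all red-positive cells would understate that skew.

4. Compare λ with 4 artanh(f), where f = B/(G + R + B). A gap beyond repeat-to-repeat error means that the equal-share value is too low.

5. Pool repeats with one λ per design and a separate p per repeat. Maximise the sum of G ln(Pg) + R ln(Pr) + B ln(1 − Pg − Pr), where Pg = (exp(pλ) − 1)/(exp(λ) − 1) and Pr uses 1 − p in place of p. Bootstrap plants for intervals.

6. Because your conclusion depends on λ, run both designs at OD 0.05 and 0.5. A stable value argues against a limiting inoculum.

This assumes independent Poisson founders and no spread, and its accuracy against a known founder number is not established. On your supposed counts, give both vectors the same bottleneck, about 2.2, and different starting colour shares.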